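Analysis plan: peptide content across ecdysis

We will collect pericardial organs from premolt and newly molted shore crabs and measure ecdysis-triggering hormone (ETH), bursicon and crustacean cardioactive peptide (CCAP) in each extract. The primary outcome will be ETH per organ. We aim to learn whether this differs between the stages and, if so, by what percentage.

Percent depletion will require verified complete organs at both stages, because incomplete dissections can yield far less ETH and could imitate release. ETH clusters beside the branchiocardiac veins, so the widespread bursicon and CCAP might not register loss of those regions. Neither will serve as a recovery control unless it tracks ETH when those regions are deliberately removed from intermolt organs. As a first remedy, we will score organs before extraction and exclude incomplete ones solely on anatomy. If completeness is unverifiable at either stage, we will present recovered amounts only, even with both other peptides unchanged.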